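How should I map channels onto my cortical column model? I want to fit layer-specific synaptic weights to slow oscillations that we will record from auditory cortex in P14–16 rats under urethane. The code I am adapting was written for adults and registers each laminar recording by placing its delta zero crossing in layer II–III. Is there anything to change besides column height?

Change the registration first, because every fitted weight depends on it. The zero crossing does not belong to a fixed layer. In hindlimb cortex under urethane, it is about 400 µm deep in adults, in II–III, but about 750–900 µm deep at your age, in IV–V. Should auditory cortex behave similarly, your code would shift the data upward by several hundred micrometres and credit middle-layer signals to superficial synapses. A good fit would not reveal that mistake, and reducing column height would not repair it.

Those depths come from another area, so get your own. In two or three pups, record across the whole auditory cortical depth at your usual dose, using a dye-coated linear probe and a remote reference. Note the pial position and where the dominant delta waves switch sign. Reconstruct the track, adjust for shrinkage, and read off the layers. Use histology alone for registration if the switch is too faint.

Fix channel positions from that anatomy, remove the II–III constraint, and make the measured crossing depth something your model has to reproduce.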